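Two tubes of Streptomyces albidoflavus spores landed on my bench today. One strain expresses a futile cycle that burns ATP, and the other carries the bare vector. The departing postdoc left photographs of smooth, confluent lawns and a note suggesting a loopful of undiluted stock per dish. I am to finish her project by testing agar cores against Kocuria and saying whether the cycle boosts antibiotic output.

What would make a fair control? It has to be reasonably well fed when I sample it. A thick lawn probably starves early and can start making antibiotics unprompted, leaving the futile cycle little to add. So I should count viable spores and use about 1,000 per dish, however patchy that looks.

Not every lab sees this behaviour, and the best count is unproven. I will locate our own threshold by running 10,000 and 100,000 alongside, expecting that the strains may look identical at the top.

Food supply must stay fixed, which means 20 mL of R2YE in every 9 cm dish, with the phosphate addition omitted. I will incubate at 28 °C and core comparable patches on day three and a day either side. If control halos are already wide, I will go sparser or earlier, then confirm the chosen condition in a separate run.

A positive result needs dry weights from cellophane cultures, because burning ATP can increase growth. A negative needs same-instrument LC-MS of agar and mycelium, because matching halos can conceal tenfold differences in individual compounds.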